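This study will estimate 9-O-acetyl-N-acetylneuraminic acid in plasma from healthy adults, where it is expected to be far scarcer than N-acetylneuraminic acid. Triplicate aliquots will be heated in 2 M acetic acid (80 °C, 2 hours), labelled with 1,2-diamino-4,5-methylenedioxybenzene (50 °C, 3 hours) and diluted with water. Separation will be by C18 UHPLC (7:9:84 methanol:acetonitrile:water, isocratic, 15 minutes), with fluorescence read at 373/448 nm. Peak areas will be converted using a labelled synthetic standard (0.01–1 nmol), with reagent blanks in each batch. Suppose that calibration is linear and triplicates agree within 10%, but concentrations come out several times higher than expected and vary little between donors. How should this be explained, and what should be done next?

The label reacts with α-keto acids generally, so plasma metabolites and other sialic acids yield products with similar fluorescence. Only retention time identifies the target, and in a short isocratic run even a minor overlapping product could outweigh so scarce an analyte. Linear standards, agreeing triplicates and reagent blanks cannot reveal interference that comes from plasma itself. Loss of O-acetyl groups during heating would lower the result, so it cannot explain the excess.

High, nearly uniform values therefore most likely reflect a co-eluting plasma component present at a fairly steady level, and should not be reported as target concentrations yet.

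To check, treat a parallel aliquot with mild base to remove O-acetyl esters, then neutralise, hydrolyse and label it, alongside a treated standard. The true peak should disappear, so any remaining signal is interference. Examine the peak by LC-MS, then develop a shallower gradient that resolves the target, confirming its position with spiked plasma. Requantify the donors with that separation or by LC-MS/MS.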